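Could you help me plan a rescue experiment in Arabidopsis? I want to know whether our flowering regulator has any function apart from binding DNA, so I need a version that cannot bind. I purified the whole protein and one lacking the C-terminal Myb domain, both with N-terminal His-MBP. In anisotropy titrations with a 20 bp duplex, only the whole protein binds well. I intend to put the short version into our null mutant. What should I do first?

Confirm that the short version cannot bind before you transform anything. MBP might cover a second DNA contact that matters only once the Myb domain is gone, so sharing a tag does not make the comparison fair. Your supposed nonbinder could then rescue the plants by binding DNA.

Cleave both proteins, purify away the tag, protease and uncut fusion, and titrate against 20, 40 and 60 bp duplexes, since length can also reverse the answer. If cleavage fails, move MBP to the C-terminus of both. Make the lines only if binding stays absent throughout.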